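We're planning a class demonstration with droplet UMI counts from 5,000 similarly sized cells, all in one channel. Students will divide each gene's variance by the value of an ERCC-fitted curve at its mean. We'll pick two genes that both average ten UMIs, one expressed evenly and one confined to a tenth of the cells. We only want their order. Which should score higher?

Batch effects would be most people's first thought, but you have only one channel.

Your denominator does come from different molecules than your numerator, and imported benchmarks run high when their source has more of the thing measured. That's how human serum leads people to overestimate the transporter ABCA1's role in moving cholesterol into mouse serum. Spike-ins can be far noisier than endogenous genes, whose technical noise is close to Poisson at a given depth. Labs differ on this, so it needs checking when a cutoff decides which genes count as variable.

Your genes, however, have equal means, so both variances get divided by the same number. No inflation of it can swap them. Use the ERCC curve as it is, and expect the gene confined to a tenth of the cells to score higher.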